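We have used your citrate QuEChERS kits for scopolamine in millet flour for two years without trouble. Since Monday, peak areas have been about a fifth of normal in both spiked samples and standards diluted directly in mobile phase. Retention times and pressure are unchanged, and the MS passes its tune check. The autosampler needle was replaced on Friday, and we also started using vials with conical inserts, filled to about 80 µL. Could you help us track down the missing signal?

The likeliest cause is that the new needle sits too high to draw properly from 80 µL. Your standards in mobile phase never touch the kit, so the extraction isn't responsible.

Inject the same standard from an insert holding 80 µL, a nearly full insert, and an ordinary vial holding 1 mL.

- If only the 80 µL fill is low, the needle is drawing air. Lower it in small steps, staying 1 to 2 mm above the bottom, or fill to 150 to 200 µL if the insert allows.
- If both inserts are low, the needle may be sealing against the cone, or a bubble may be trapped there. Flick out bubbles, raise the needle slightly and slow the draw. If that fails, try polypropylene inserts to check for adsorption.
- If all three are low, suspect the needle installation. Check for a leaking seat or fitting, a blockage or the wrong part, then purge the metering device and recalibrate the needle position.

You can confirm the fix by weighing a vial of water before and after ten 10 µL injections, which should remove about 100 mg. If it still draws short, call back whoever fitted the needle. Once the response returns, reinject everything run since Monday, as low positives could have been missed.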